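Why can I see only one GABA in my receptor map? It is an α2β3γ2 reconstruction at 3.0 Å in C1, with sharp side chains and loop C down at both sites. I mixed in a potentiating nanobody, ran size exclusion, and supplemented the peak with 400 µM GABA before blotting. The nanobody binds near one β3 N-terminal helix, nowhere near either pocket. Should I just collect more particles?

Check whether the blank pocket's loop C belongs to the β3 your nanobody touches. If so, it may really be closed and empty. A potentiator added before GABA can apparently shut that subunit's lid from afar and keep saturating agonist out, which more particles would not fix. Leave that ligand unbuilt and freeze a matched sample with GABA added before nanobody. In each map, contour on the uncontacted site's GABA and inspect the other pocket. The mechanism is thinly documented, but density returning with GABA first would support it.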